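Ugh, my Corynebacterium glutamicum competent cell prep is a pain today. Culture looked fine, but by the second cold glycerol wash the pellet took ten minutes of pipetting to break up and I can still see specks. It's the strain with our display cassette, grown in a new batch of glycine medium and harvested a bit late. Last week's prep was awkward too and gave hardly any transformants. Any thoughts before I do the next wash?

I'd finish this prep gently, but treat it as suspect and start a fresh overnight today. Two awkward preps make the display strain my first suspect, since a surface protein can add to the natural stickiness of C. glutamicum, especially when cells are repeatedly packed in low-salt washes. The late harvest probably costs competence too, and the new medium only explains both preps if you used it last week.

For the next wash, try about 3,000 g for ten minutes at 4 °C, spinning longer if the supernatant is cloudy. Work the pellet into a paste in 1 to 2 mL of cold 10% glycerol with a wide-bore tip before topping up. Let stubborn specks settle on ice for a few minutes and carry the smooth suspension forward.

Look at a drop under phase contrast while it spins. Clusters of intact cells suggest stickiness, although V-shaped pairs are normal. Ghosts, debris or strings from the tip suggest lysis from excessive wall weakening. If that is widespread, start over and check the glycine concentration, plus isoniazid if you use it.

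Otherwise, complete the washes so it doesn't arc, and test an aliquot with about 100 ng of a reliable replicating plasmid. Typical settings are 2.5 kV, 25 µF and 200 ohms in a 2 mm cuvette. Immediately add prewarmed BHIS, heat shock at 46 °C for six minutes, and recover at 30 °C for one to two hours. Save precious DNA until that control works.

Next time, grow the parent alongside, leave out any inducer, include 0.1% Tween 80 and harvest on time, commonly at an OD600 around 0.8 to 1. If both strains misbehave, remake the medium or reduce the glycine. If only the display strain does, the easiest way around it may be to transform the parent first and introduce the cassette last.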